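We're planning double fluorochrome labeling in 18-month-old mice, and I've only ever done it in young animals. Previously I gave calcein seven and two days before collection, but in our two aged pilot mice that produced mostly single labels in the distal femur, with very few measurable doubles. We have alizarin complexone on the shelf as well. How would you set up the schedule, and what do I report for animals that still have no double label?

I'd lengthen the interval to ten days and use both colors. Old mice add bone slowly, so labels five days apart often merge, and two colors let you recognize doubles even when they nearly touch.

1. Give calcein at 10 to 20 mg/kg intraperitoneally 12 days before collection.
2. Give alizarin complexone at 30 mg/kg two days before collection. Make both in 2% sodium bicarbonate, adjust to about pH 7.4, filter sterilize and protect from light.
3. Fix in 70% ethanol and embed undecalcified.
4. Pilot this in two or three mice. If the lines still overlap, try a 14-day interval. If the colors mostly lie on separate surfaces, formation is starting or stopping between doses, so try seven days.

Aged distal femurs have few trabeculae, so collect lumbar vertebrae too, and search extra sections before declaring doubles absent.

Keep every animal in the mineralizing surface (MS/BS) results, including zeros. With single labels only, report mineral apposition rate (MAR) as missing, or assign a stated minimum, conventionally 0.3 or 0.1 µm/day, to calculate bone formation rate. I'd use missing and show the imputed version as a sensitivity check. With no label, MAR is missing and MS/BS is zero, provided labeling elsewhere confirms successful injections. State how many animals per group fell into each category.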